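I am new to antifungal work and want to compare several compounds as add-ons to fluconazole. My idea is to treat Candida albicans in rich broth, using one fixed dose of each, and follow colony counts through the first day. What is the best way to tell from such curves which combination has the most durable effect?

The usual approach is to rank by kill rate or by survivors at 24 h, but both measure speed and can favor a combination that later fails. In rich medium, fluconazole kills C. albicans about equally well on day one with cyclosporin A or brefeldin A. Two days later, the cyclosporin cultures are growing again and the brefeldin cultures are still held down. Extend your curves by plating every culture at 48 and 72 h too. Describe the early killing separately, and pick the add-on that leaves the fewest viable cells at 72 h.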